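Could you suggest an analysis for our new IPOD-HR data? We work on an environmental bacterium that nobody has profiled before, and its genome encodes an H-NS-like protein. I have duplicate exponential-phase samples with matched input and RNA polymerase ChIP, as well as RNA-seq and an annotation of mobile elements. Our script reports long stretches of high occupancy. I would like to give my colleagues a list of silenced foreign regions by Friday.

Run your script twice, once as usual and once on scores multiplied by −1, with fresh thresholds. Some silencers leave their DNA underrepresented at the interphase, so even a lenient enrichment cutoff would miss their targets.

Next, check every trough in IPOD versus input before polymerase subtraction, and drop those created by the correction. Require low expression, good unique input coverage and agreement between duplicates.

Keep both lists, and see which is AT-rich and overlaps your mobile elements. That one holds your leading candidates, pending silencer ChIP or a deletion.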